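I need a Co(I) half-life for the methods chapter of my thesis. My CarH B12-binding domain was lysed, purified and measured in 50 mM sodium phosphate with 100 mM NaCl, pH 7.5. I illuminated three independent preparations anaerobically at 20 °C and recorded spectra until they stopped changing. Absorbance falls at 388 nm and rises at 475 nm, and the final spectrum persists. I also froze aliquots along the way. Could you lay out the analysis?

Fit the traces you have and report the half-life with its conditions. CarH lifetimes come out misleadingly short when the sample contains Tris, including Tris carried over from purification, because Co(I) converts to Co(II) faster there than in phosphate. Your protein has been in phosphate since lysis, so there is nothing to exchange away.

1. Set time zero at the end of illumination. Leave out earlier points, since Co(I) was still being generated then.

2. Correct any baseline drift using a region where the sample does not absorb, and extract the 388 nm and 475 nm traces for each preparation.

3. Fit each 388 nm trace to A(t) = A∞ + ΔA·exp(−kt), letting all three parameters vary. Inspect the residuals. If they curve systematically, report the time taken to lose half the amplitude and say that the decay is not a single exponential.

4. Fit the 475 nm trace in the same way, with a negative ΔA. Agreement between the two rate constants supports conversion of Co(I) to Co(II) without an accumulating intermediate.

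5. Calculate ln(2)/k for each preparation, then give the mean and standard deviation of the three half-lives.

6. Record EPR spectra of the frozen aliquots under identical, nonsaturating conditions. Co(I) is silent, so the Co(II) signal should grow as the 388 nm band falls.

7. Look for Co(III) absorbance at 352–359 nm and for a superoxo EPR signal. If both are absent and Co(II) persists, a substantial leak is unlikely, although trace oxygen cannot be excluded.

8. Put the conditions beside the number: anaerobic, 50 mM sodium phosphate, 100 mM NaCl, pH 7.5 and 20 °C.

The result is a valid half-life under those conditions and a lower bound on what the protein can sustain. When you compare it with other proteins, use values obtained in the same buffer.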